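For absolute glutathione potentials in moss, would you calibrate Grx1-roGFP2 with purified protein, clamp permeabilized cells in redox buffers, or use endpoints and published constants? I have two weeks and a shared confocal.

I'd use endpoints measured in the moss with published constants. That fits two weeks and captures the probe's range in your cells on your microscope. Your main uncertainties will be pH, the reduced endpoint and the midpoint you adopt.

Image protonemata or single-layered leaves with sequential 405 and 488 nm excitation, collecting about 505 to 530 nm to avoid chlorophyll. Record the resting state, then treat with fresh 10 mM DTT for full reduction and 2 to 5 mM 2,2'-dipyridyl disulfide for full oxidation, washing well between them. Allow roughly 10 to 20 minutes each, confirming the plateaus in a pilot. Keep settings fixed, collect endpoints every session, and image untransformed moss for background, especially at 405 nm. Standardize the light before imaging too, since illumination changes chloroplast redox state and pH.

Convert ratios to fractional oxidation, including the correction for oxidized versus reduced intensity at 488 nm, which is best measured in the same cells. Then apply the Nernst equation with a midpoint of about -290 mV at pH 7.0, shifted by about -60 mV per unit of higher pH. The customary -280 mV belongs to free roGFP2, and attaching Grx1 at the N-terminus can lower it by roughly 10 mV. That offset isn't firmly settled, so state your midpoint and allow for it when comparing with published potentials. For cytosol, pH 7.2 is a reasonable stated assumption, and showing the result at 0.2 units either side gives about 12 mV each way. If the probe is less than roughly 5 to 10% oxidized, as it may be there, report a bound rather than a precise potential.

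Spend the first two days on the pilot, then book three sessions with independent cultures and about ten plants each, leaving one spare booking.

Purified protein is worth adding if you've altered the sensor, need to check the optics or want to confirm the midpoint alongside free roGFP2, but it won't reproduce the background in tissue. Clamping is better if you have evidence that the midpoint shifts in your compartment, though getting buffers in without losing the probe could easily take your whole two weeks.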